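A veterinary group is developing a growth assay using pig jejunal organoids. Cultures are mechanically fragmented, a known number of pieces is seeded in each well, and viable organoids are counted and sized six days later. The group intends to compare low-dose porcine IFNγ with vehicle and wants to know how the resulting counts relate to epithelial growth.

Rest the fragments without cytokine before dosing, then treat for about four days, since longer exposure risks depleting stem cells.

The final count equals F × E × S, for fragments seeded, fraction establishing and subsequent survival. With equal seeding, the treated-to-vehicle ratio is (E treated / E vehicle) × (S treated / S vehicle). IFNγ on freshly injured tissue can lower the first factor, mimicking growth inhibition. Dosing after establishment makes that factor one, leaving counts to measure survival and area to measure growth.

Ninety minutes suffices for mouse fragments at 0.25 ng/mL. For pigs, try 24 hours and check establishment against immediate dosing and matched vehicles.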